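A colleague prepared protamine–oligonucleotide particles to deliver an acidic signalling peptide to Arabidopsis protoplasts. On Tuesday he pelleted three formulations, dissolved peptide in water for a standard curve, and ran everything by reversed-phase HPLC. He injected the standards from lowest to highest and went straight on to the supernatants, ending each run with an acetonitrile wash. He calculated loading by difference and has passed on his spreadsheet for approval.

Most people would start as he did, with aqueous standards and a strong wash. Yet acidic peptide can survive that wash inside the system and surface in the next chromatogram, particularly in the absence of protamine. His standards may thus have lost area, and his first supernatant may have gained some. Both errors lower apparent loading. Arithmetically, losing a tenth from the standards alone makes a true 25% read as about 17%.

Before approval, he should rerun with 75 µg/mL protamine added to standards and particle-free supernatants alike, using 10 µL of 1.5 mg/mL stock per 190 µL. The solutions must stay clear, and the two compounds must elute separately. Loading is then 100 × (1 − free / applied concentration), with standards entered at their unspiked concentrations.

Because this dose is only thinly supported, he should compare protamine-only blanks injected after spiked and unspiked top standards. He should also confirm that further protamine, up to the highest total expected, leaves the peptide area unchanged. Carry-over from the spiked standard, or a growing area, calls for a larger spike.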